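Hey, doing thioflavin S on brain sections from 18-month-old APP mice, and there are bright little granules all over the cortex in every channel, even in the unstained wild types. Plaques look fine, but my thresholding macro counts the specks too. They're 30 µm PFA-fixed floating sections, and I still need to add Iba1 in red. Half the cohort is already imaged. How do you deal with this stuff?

That's almost certainly lipofuscin, which builds up in aged brain and fluoresces in every channel. With half the cohort imaged, I'd fix the plaque counts in the analysis, because adding a quencher now could change the thioflavin signal between batches.

1. If you saved an unstained channel, such as red or far red, threshold it to make a lipofuscin mask. Reject thioflavin objects that mostly overlap it, so that real plaques touching a granule survive.
2. Add a minimum particle area, starting around 20 to 30 µm². This also works if you only saved the thioflavin channel, though you'll lose the smallest plaques.
3. Tune the macro until wild types give nearly zero, check it against hand counts on a few APP sections, then rerun the whole cohort with those settings.

Iba1 needs more care because aged microglia contain lipofuscin, so masking can punch holes in real cells. I'd finish the plaque series unchanged, then stain adjacent sections from every animal with a quencher:

1. Complete the Iba1 staining, mount the sections, and do the thioflavin and its ethanol washes before quenching.
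2. Rinse in PBS and apply TrueBlack, diluted to 1X in 70% ethanol, for about 30 seconds. Thick sections may need a little longer.
3. Wash three times in PBS without detergent, which strips the quencher, and coverslip in aqueous medium.

Filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes is a cheaper alternative, but it adds red and far-red background. Try either on spare APP and wild-type sections first, checking that small plaques and fine processes survive and that granules disappear throughout the depth.

If you have no spare sections, skip quenching and leave far red empty as your lipofuscin reference, provided the first batch has it too. Otherwise, use the size filter alone for everyone's plaque counts.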